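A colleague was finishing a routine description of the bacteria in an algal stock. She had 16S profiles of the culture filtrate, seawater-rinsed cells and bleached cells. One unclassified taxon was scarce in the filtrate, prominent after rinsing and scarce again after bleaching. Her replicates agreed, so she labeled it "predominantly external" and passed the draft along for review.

The usual approach assigns whatever bleach removes to the cell surface, but bacteria that live inside algae can give the same pattern. Such a bacterium can supply roughly a third of reads before bleaching and only a few percent afterward. Hypochlorite might reach internal DNA, or an extracellular stage might outnumber the internal population. Agreement among replicates excludes neither possibility, since both would affect every sample.

She should replace her label with "closely associated, location unresolved" and quote both percentages. The draft should say that surface attachment, an intracellular bacterium with an extracellular stage, and loss of internal DNA all fit the data. She should not convert the ratio into a proportion living inside. Nor can she correct for internal damage, which remains an unproven explanation.

To go further, she can place the sequence in a phylogeny, since membership of an obligately intracellular group would favor internal replication. A claim about location needs taxon-specific fluorescence in situ hybridization, checked against an antisense probe and viewed in orthogonal confocal sections.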